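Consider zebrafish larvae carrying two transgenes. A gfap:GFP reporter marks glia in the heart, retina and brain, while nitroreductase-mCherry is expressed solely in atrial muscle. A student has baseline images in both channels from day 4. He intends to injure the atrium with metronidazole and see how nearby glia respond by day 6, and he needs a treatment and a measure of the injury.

Bath treatment exposes every organ, which is a flaw when neural cells also make nitroreductase and a reason to consider caudal vein injection. Targeted killing, however, requires both drug and enzyme. These glia carry only GFP, so expression already confines ablation to the atrium, and an ordinary bath is appropriate.

Measured red fluorescence is approximately F = B + kN, where B is background, k is brightness per cell and N is cell number. If k stays constant, it cancels between groups. Bathe siblings in drug or vehicle and calculate fractional loss as 1 − mean treated (F − B) / mean vehicle (F − B).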